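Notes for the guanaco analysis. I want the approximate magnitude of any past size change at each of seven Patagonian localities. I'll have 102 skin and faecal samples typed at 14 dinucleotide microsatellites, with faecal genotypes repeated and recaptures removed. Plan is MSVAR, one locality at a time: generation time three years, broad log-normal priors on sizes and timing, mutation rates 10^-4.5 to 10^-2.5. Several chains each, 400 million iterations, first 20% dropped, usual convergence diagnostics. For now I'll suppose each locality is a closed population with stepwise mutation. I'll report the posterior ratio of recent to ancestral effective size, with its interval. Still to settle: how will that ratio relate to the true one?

Each locality contributes about 15 animals, or 30 gene copies per locus. The hundredfold range in mutation rate matters little for the ratio, because the data inform both sizes as products with that rate, which largely cancels.

The tighter limit is how quickly drift records a change. A century is about 33 generations. At an effective size of 100, that removes roughly 15% of heterozygosity and many rare alleles, which is potentially detectable. At 5,000 it removes about 0.3%, which is invisible. Large, sustained changes will therefore register, while weak or very recent ones leave broad, prior-sensitive posteriors regardless of chain length.

Immigration and multistep mutations can both mimic a decline, and even one migrant per generation would matter. The stated supposition excludes both, although it would need checking before an apparent decline was treated as real history.

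Under that supposition, the posterior ratio should track the true one in direction and rough order of magnitude for substantial changes, with no large built-in offset. Intervals may well span an order of magnitude or more, and expansions will be less well resolved than declines. Reporting the log ratio with its interval is appropriate, with intervals spanning no change read as unresolved.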